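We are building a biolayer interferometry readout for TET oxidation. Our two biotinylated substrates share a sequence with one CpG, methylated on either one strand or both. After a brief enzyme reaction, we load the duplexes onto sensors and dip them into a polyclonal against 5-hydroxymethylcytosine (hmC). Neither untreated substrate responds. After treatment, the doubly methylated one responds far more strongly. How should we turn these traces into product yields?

First find out whether your sensor sees both products equally. Oxidizing one methylcytosine (mC) to hmC gives hmC/C on the singly methylated substrate and hmC/mC on the other. An antibody can bind hmC/mC and hmC/hmC well while barely recognizing hmC/C, so equal yields could produce your unequal traces. Untreated substrates cannot expose this, because an opposing mC can favour hmC binding while giving almost no response alone.

Order synthetic hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C versions of your substrate. Anneal each with surplus nonbiotinylated strand and load the sensors equally. Add a sensor carrying single-stranded hmC DNA to confirm antibody activity. Record an antibody dilution series, subtract the C/C response, and overlay hmC/C on hmC/mC. A gap between them, with mC/mC near baseline, reveals an effect of the partner strand. Do not count on more antibody to close it.

If you see that gap, strip off the complementary strand and quantify hmC on the tethered strand against single-stranded standards. The preference has only been characterized for one polyclonal in gels, so let your own sensors establish its size.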